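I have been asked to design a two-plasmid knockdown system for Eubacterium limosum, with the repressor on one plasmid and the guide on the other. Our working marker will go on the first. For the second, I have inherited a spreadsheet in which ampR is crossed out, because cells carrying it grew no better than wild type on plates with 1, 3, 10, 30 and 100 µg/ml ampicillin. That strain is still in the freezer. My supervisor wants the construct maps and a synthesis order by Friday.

Every ampR entry comes from ampicillin on agar, so only that pairing has failed. In this species the gene can be useless on ampicillin plates yet protect cells in broth or on carbenicillin. I should settle this before paying for a replacement.

I can't reuse those dose steps either. The carbenicillin window may be less than twofold wide, so both strains could grow at 10 µg/ml and neither at 30.

I'll thaw the strain and check that ampR has a strong promoter and that our proven marker maintains the plasmid. Then I'll plate it opposite wild type on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, and titrate both drugs separately in broth from 0.5 µg/ml. The window runs from the lowest dose that stops wild type to the highest that the carrier tolerates.

The evidence for these doses is thin, so 20–25 µg/ml is just my first guess for plates. If fresh transformants carry the plasmid and a no-DNA plate stays clear, ampR goes on the guide construct. Friday's maps will be provisional.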